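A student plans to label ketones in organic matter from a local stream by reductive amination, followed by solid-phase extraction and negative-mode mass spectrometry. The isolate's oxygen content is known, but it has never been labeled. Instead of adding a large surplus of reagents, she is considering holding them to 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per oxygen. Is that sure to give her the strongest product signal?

**1. What can go wrong if she does not limit the dose?**

Excess reagent can lower the recovered nitrogen-containing signal. In Suwannee River organic matter, a fivefold increase in both reagents can cost about half of it. The result resembles an underdose and invites adding still more. Less amine may form, or less may be recovered and detected, and which applies is unknown.

**2. Is 10/2 sure to be best for her isolate?**

No. It beats fivefold lower and higher doses for the Suwannee material, which makes it the right starting point. Her isolate might show the same drop, or might really need more reagent. She has to check once.

**3. How should she check and decide?**

She should weigh ten 2.0 mg portions, making pairs at 0/0, 2/0.4, 10/2 and 50/10, plus a 10/2 pair that will be increased to 50/10 just before workup. The 10/2 dose is 771 mg of ammonium acetate and 126 mg of sodium cyanoborohydride per mmol of sample oxygen.

The acetate goes in first, in 1 mL of anhydrous methanol under argon and without molecular sieves. The cyanoborohydride follows 30 minutes later. After 48 hours at room temperature, she makes the late addition and evaporates the methanol. Working in a fume hood because acid can release hydrogen cyanide, she dissolves each residue in 250 mL of pH 2 water, records the pH and extracts on 1 g of PPL.

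She then compares nitrogen-containing signal and extracted nitrogen per carbon across the pairs. If 50/10 is at least as good as 10/2, she should pick the lowest dose with maximal signal. If 50/10 and the late addition are both worse, pH correction or desalting is worth trying, but needs a retest. If only 50/10 is worse, she should stay near 10/2 and, when conversion matters more than carbon recovery, react for 168 hours.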